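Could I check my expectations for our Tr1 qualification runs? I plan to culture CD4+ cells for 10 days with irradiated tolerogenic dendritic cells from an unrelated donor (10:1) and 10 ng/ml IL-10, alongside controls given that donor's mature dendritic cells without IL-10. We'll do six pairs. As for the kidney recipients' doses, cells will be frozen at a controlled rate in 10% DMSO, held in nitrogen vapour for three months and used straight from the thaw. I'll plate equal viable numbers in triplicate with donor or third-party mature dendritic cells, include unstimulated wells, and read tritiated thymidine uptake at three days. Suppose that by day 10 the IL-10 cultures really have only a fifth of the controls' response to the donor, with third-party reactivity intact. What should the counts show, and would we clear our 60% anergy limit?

Let's imagine the qualification misled us despite good controls, and work backwards. Could freezing have removed regulatory cells or undone anergy? Viability counts would miss a selective change, but we are assaying thawed cells handled like the doses, so the proliferation result would capture it. To fail, the donor response must double from 20% to over 40% of control. Controlled freezing and three months in nitrogen vapour generally preserve T cell function, both arms are frozen alike, and we plate equal viable numbers. A shift that large is unlikely.

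Could cells that look viable at thaw die overnight and mimic anergy? Some will die, but enough death to fake a fivefold difference would also depress the IL-10 cultures' third-party response, which we would see.

So we expect low unstimulated counts, a strong donor response in controls, and about a fifth of that in the IL-10 cultures, for illustration 6,000 against 30,000 cpm after background subtraction. Third-party counts should be similar between arms, though probably below the control donor counts because that response is unprimed and read at three days. That gives roughly 80% anergy, so we should clear the 60% limit, with some variation among the six pairs.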